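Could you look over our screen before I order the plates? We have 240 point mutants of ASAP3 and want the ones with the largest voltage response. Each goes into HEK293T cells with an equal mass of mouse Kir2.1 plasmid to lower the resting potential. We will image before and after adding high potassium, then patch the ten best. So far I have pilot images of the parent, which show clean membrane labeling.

Most people would normalize each well to the parent and trust the final patching to catch mistakes. Neither protects this screen. Kir2.1 acts on the sensor itself, roughly halving ASAP3's response and moving its midpoint positive, even without conducting ions. Single mutations change the size of that loss, so you may select for Kir2.1 resistance and discard your best sensors before patching.

Change the channel first:

1. Try Kir2.2, titrating its DNA against measured resting potential, since low interference does not guarantee adequate hyperpolarization.
2. Clamp the parent and several mutants from −120 to +80 mV, with and without it.
3. Normalize fluorescence to −120 mV and fit each cell with a Boltzmann curve to obtain its midpoint.
4. Calculate ΔF = F(−120) − F(+80), then loss = 1 − ΔF(with channel)/ΔF(alone).
5. Run the library if losses are around a tenth or less, midpoints barely move and the mutants keep their order.

If you must keep Kir2.1, try a parent carrying A79W in S1, after checking its curve and kinetics in your backbone.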